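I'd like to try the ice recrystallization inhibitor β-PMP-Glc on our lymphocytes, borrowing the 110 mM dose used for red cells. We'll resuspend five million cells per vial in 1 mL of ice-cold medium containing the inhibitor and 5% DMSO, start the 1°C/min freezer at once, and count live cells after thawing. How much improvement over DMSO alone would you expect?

You're borrowing a dose and fitting it into a routine timed for a different protectant. Two compounds in one medium needn't require the same warmth or time with cells, and one whose requirements are missed can become a burden.

That happens with this glucoside in red cells slowly frozen in 15% glycerol. It adds 10–20 points of integrity after 5–10 minutes at room temperature, and subtracts about as much after cold incubation or none. Slow entry is one possible explanation, but it's unproven. I can't give you a figure for lymphocytes, though I suspect your cold start could put recovery below DMSO alone and end the project prematurely.

Find their window first. Try 0, 5, 10 and 30 minutes, on ice and at room temperature, with staggered additions. Include a DMSO-only vial for every condition, particularly as warm DMSO can itself cost you cells. Choose on live cells recovered after thawing, then test higher and lower doses. Don't assume that 55 mM is a cautious compromise: in red cells it can be worse than leaving the inhibitor out, so it needs its own comparison with the control.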